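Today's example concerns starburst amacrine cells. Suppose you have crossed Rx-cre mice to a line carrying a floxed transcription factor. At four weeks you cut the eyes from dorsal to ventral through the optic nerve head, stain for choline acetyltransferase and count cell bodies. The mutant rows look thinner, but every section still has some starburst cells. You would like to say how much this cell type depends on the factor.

Those counts have their origin in the embryo, where each progenitor either recombines or escapes and passes that state to its descendants. With Rx-cre, escape can depend on position. Nasal retina may be wholly deleted while the rest is a patchwork, and your knife went through the patchwork. For a cell-autonomous requirement, you see approximately the true loss times the recombined fraction, so an essential factor can look merely helpful.

The remedy is to turn the block. Mark each eye before enucleation, note which side it came from, and section nasotemporally near the nerve head. Compare nasal fields with nasal control fields at equal eccentricity, and give temporal counts their own column.

Before committing to those fields, stain an oriented wholemount for the factor. The nasal bias is only a qualitative observation, and your colony's map takes precedence.

Finally, question the survivors. If adult starburst cells normally make the factor, co-stain for it. Any that contain it were never knocked out. Only those lacking it demonstrate persistence without the protein.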